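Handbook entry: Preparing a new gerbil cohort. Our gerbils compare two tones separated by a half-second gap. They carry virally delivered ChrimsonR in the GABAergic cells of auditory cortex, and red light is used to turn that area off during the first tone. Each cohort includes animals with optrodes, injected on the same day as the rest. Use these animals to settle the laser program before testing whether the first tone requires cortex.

1. Begin at 10 Hz (2 ms, 2 mW), because suppression can far outlast channel and synaptic decay.
2. Record awake at 5, 10, 20 and 40 Hz, since that starting point has only slender support, from mice.
3. Divide firing during light by baseline firing. A ratio near zero indicates silencing.
4. Adopt the lowest rate that achieves this with recovery early in the gap. Faster trains risk disrupting memory of the tone as well.
5. Repeat for each new area, as requirements differ. Mouse superior colliculus can need 20 Hz.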